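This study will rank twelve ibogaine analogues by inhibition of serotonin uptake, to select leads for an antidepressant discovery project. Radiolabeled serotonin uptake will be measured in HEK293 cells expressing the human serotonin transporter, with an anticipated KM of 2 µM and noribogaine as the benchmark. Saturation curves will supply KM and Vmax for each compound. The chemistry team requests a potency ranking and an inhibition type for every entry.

No compound will be assigned a substrate-independent potency merely because KM appears stable. The benchmark itself lowers Vmax without a detectable KM change, while becoming about three times more potent when serotonin is high throughout preincubation and uptake. It is unknown whether the analogues share this property, and differences among them could reorder a single-condition ranking.

The primary measurements will be four uptake IC50s per compound, at 0.1 and 10 µM serotonin, each with and without unlabeled serotonin during a 10-minute inhibitor preincubation. Inhibitor exposure will be identical across arms. Initial rates will be corrected for background and normalized to vehicle wells from the same arm. The ratio of high-serotonin to low-serotonin IC50 will be reported for each schedule with its confidence interval. Radioligand displacement will not replace any arm.

Saturation assays will use matching preincubations. For each schedule, competitive and uncompetitive constants will be fitted using v = Vmax·S/[KM(1 + I/Kic) + S(1 + I/Kiu)], with S denoting serotonin and I inhibitor. The predicted apparent KM, KM(1 + I/Kic)/(1 + I/Kiu), will be compared with the measured interval to assess detectability.

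Why does serotonin make noribogaine more potent? Probably because substrate drives more transporters into the inward-facing state, which noribogaine appears to favor while also binding the outward-facing state. The resulting KM decrease could be small enough to vanish in noise. Preincubation might instead act by altering intracellular substrate or ions, which is why both schedules are included.

Ratios clearly below one on both schedules will be classified as an uncompetitive component, and a decrease only after serotonin preincubation as dependence on prior exposure. Ratios tightly around one on both will retain the noncompetitive label for this range. Clear KM shifts will receive their usual interpretation. Compounds will be ranked within each condition, and only those leading in all four will be advanced as the most potent overall.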